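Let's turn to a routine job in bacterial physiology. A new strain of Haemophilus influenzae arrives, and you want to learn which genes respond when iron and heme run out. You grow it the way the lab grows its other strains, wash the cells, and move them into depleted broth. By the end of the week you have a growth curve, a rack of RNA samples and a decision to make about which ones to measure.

If counts fall reproducibly, even slightly and after your last sample, fix the seed culture before trusting any of those tubes. You will be tempted to pick the one from the top of the curve. But a colony tells you only that a cell could recover on a rich plate. Back in the flask, its heme was probably already running short, and RNA taken at the peak can be too variable for Q-PCR.

So try several seed heme concentrations, including 0.1 and 2 μg/ml. Sensitive strains need around 2, while tolerant ones need no extra. Count every half hour, continuing to 150 minutes if you sample at 110. Then compare total RNA and target yields from independent cultures at every harvest, even the first. You have to measure this, because we know little about how early or how badly the RNA fails.

Finally, see that hitA, tbp1 and hxuC go up with starvation and down with refeeding while ompP2 holds level. Use the least heme that keeps viability, RNA and regulation dependable.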